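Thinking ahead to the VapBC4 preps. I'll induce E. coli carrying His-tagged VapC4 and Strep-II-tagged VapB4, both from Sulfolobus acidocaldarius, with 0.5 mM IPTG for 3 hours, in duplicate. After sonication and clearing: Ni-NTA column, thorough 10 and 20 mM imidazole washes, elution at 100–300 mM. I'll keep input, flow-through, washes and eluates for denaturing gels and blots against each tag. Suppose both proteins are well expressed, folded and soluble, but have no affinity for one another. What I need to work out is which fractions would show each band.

The two proteins experience the same lysate and column, so their separation depends on whether anything besides the His tag retains them. VapB4 might bind the resin directly or linger in trapped lysate. However, the Strep-II tag has only one histidine and no useful affinity for Ni-NTA, and thorough 10 and 20 mM imidazole washes should remove weakly adsorbed, soluble protein. Substantial retention would require an unusual metal-binding surface or aggregation, and nothing given suggests either. Bridging through nucleic acid is also unlikely to carry over more than a trace.

The comparison between lanes needs some care because their differences do not all cancel. Eluates are usually concentrated relative to input, washes are dilute, and the two antibodies differ in sensitivity. A tiny amount of carried-over VapB4 could therefore be visible on a long exposure. To resemble real co-purification, though, it would have to represent an appreciable share of the input and follow the VapC4 elution peak. Loading known proportions of each fraction and comparing each protein with its own input makes that distinction straightforward.

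His-VapC4 should appear in the input and strongly in the 100–300 mM eluates. It should be depleted from the flow-through, with some remaining if the column is overloaded, and a little may leak into the 20 mM wash. Strep-II-VapB4 should appear in the input and at a similar volume-corrected level in the flow-through, then fade through the early washes and be absent, or nearly so, from the final wash and eluates. The eluates should thus be anti-His positive and essentially anti-Strep negative, with the stained gel showing VapC4 and perhaps a few host contaminants.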